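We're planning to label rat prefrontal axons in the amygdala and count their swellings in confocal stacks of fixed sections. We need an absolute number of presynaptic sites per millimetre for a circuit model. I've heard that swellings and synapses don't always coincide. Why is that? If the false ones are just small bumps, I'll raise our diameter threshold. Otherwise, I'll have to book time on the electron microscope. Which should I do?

The anatomy is partly understood. Some swellings are hollow thickenings, others hold only mitochondria, and some synapses sit on the shaft between swellings. Bigger swellings are more often synaptic, but no diameter guarantees it, and raising your threshold cannot recover shaft synapses.

The size of the mismatch is less well understood, and labs get different answers. Expect roughly six in ten confocal swellings to be synaptic on certain mouse corticocortical axons in layer 1, against over nine in ten on posterior thalamic axons there when electron microscopy (EM) defines the swellings. Nobody knows whether pathway or method explains that gap, so neither value can stand in for yours.

Book the microscope, and work in this order.

1. Count N swellings along axon length L with your usual rule.
2. Find some of those same segments in volume EM, ideally in several rats, using labelled vessels as landmarks.
3. Measure p, the fraction of counted swellings with a synapse.
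4. Search the shafts too, to get s, the fraction of presynaptic sites your count caught.

Give the model p × N / (s × L), with its uncertainty.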